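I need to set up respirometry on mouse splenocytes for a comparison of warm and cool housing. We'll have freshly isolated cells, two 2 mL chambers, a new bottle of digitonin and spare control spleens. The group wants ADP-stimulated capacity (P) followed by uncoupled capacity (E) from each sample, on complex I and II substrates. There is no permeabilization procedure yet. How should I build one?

A single treatment at the start has to suit two successive readings. It's tempting to adjust such a treatment until the handiest reading is largest, but that leaves the second untested, and the two may tolerate quite different amounts.

The handy method here would be to add digitonin stepwise with rotenone, succinate and ADP. In human blood mononuclear cells that gives a biphasic curve whose highest point is too much detergent: in the complete assay, E comes out beneath P. Splenocytes are also largely lymphocytes, but with no known mechanism I can only suspect that they behave alike. If they do, I'd understate E and might blur a housing effect.

So titration will only give me a range. I'll try five single doses, working down from the peak, in separate runs on pooled control cells, keeping the time since isolation as similar as I can. Each gets digitonin with pyruvate and malate for about 15 minutes, then ADP, glutamate and succinate, then small FCCP steps. I'll omit oligomycin, which can lower E itself.

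In the human cells, the right dose gives E ≈ P with both high; less restricts P, and more cuts E and then both. Mouse cells might truly have E above P, so I won't add detergent just to close a gap. I'll keep the lowest dose that brings P to its plateau with E undiminished.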